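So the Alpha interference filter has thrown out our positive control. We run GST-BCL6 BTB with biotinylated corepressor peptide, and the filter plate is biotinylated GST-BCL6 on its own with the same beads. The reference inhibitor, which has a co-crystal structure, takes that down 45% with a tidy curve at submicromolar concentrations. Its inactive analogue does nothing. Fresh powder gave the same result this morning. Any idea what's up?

Your inhibitor is most likely doing its job and binding BCL6, which is also what bridges the beads on your filter plate. Both GST and the BTB domain dimerise, and binding may change how the fusion molecules associate or present their tags enough to reduce the signal without any peptide present. The exact mechanism is uncertain, but submicromolar potency, a partial effect and a silent inactive analogue all fit real binding, and fresh powder makes a degraded stock unlikely.

Check which reference you have, too. Some BCL6 ligands, notably BI-3802, polymerise the BTB domain into filaments, which could readily change bead bridging. That is still specific binding, and DLS with and without compound should reveal it. If so, a nonpolymerising inhibitor such as BI-3812 makes a simpler routine control. Ordinary interference, such as singlet oxygen quenching, comes a distant last because a close analogue would usually share it.

The quickest test is to run both compounds against biotinylated GST alone, alongside your current filter. Keep the beads, buffer, DMSO and addition order the same. Titrate the filter protein to give counts similar to your primary assay, then use biotinylated GST at the same concentration to keep GST dimerisation comparable, checking that both are below the hook. I'd expect the inhibitor to be flat on biotinylated GST. If it is, make that your filter and keep your positive control. If the signal still falls, use TruHits beads to separate optical, singlet oxygen or streptavidin effects from a problem with GST capture, and use unbiotinylated corepressor peptide as your control meanwhile.

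The bigger consequence is that this filter may have discarded your best screening hits for the same reason. Retest everything it rejected on biotinylated GST, starting with compounds that gave tidy partial curves like the reference. Those that stay flat are only candidates, since aggregating or unfolding BCL6 could give the same pattern. Confirm them on tag-cleaved BTB, by SPR or by fluorescence polarisation with labelled peptide. I'd use polarisation for ranking them, because your primary Alpha IC50s may mix peptide displacement with this second effect on the protein.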